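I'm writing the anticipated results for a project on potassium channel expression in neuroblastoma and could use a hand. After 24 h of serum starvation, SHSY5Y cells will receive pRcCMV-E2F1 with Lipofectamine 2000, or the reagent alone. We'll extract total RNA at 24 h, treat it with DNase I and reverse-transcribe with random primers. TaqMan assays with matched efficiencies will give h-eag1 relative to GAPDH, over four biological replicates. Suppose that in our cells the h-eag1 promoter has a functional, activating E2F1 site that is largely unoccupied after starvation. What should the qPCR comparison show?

If the site is functional, activating and mostly empty, I expect added E2F1 to occupy it and increase transcription. Starvation leaves Rb active, but CMV-driven expression should exceed its capacity to restrain E2F1, and 24 hours is reasonable for both the protein and its target message to accumulate.

If I nevertheless ended up with a misleading result and clean qPCR controls, I would first look at the comparison itself. Reagent-only cells receive neither DNA nor an overexpressed protein, so a nonspecific response to either would be credited to E2F1. To mimic clear induction, though, that response would have to raise h-eag1 selectively over GAPDH by something like twofold. I see no particular reason for that, whereas there is a direct route through the stipulated site. An empty vector would tighten the attribution, but its absence doesn't change my prediction.

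Could I miss a real increase instead? SH-SY5Y cells often transfect modestly, and E2F1 can promote apoptosis in starved cells, so the RNA may come mostly from nonexpressing cells. As a rough illustration, fivefold induction in 20% of the cells gives only 1.8-fold overall. Erasing the signal would take very poor delivery or extensive loss of transfected cells within a day, so I think dilution is much likelier than disappearance.

I would write that h-eag1 mRNA, normalised to GAPDH, is expected to be higher after pRcCMV-E2F1 transfection than with Lipofectamine alone. The h-eag1 Ct minus the GAPDH Ct should fall, giving a negative ΔΔCt and a fold change above 1, with a one-cycle shift corresponding to about twofold. I would leave the exact size open because it depends on transfection efficiency, and describe the increase as consistent with activation through the site, since qPCR does not itself show promoter binding.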